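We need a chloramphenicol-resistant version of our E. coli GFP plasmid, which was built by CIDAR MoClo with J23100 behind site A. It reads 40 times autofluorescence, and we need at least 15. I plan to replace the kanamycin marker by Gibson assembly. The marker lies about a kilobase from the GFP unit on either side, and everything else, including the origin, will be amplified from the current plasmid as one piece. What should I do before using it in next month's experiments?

Go ahead with the marker swap and check it in the usual way.

Rebuilding a plasmid with a short promoter becomes risky when the DNA immediately upstream of the -35 box changes. RNA polymerase contacts that region, so a new assembly scar or upstream neighbor can shift expression tenfold or more. In your plan, the promoter, its A junction and about a kilobase of upstream DNA are all copied intact. Polymerase will meet the same local sequence as before, so there is no reason to add or screen spacers, or to budget for a tenfold loss. Keeping the origin also means that copy number should be similar.

1. Design primers that amplify the plasmid without the old marker, and amplify the chloramphenicol cassette with its own promoter. Give the fragments overlaps of about 20 to 40 bases.
2. Use a high-fidelity polymerase, check the product sizes on a gel, digest the templates with DpnI and purify the fragments.
3. Assemble them, transform your usual strain, allow about an hour of recovery and plate on chloramphenicol.
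4. Pick a few colonies and confirm that they no longer grow on kanamycin. Sequence the whole plasmid, since PCR can introduce mutations anywhere.
5. Grow three cultures each of the new strain, the old strain and a nonfluorescent control, using the same medium with the appropriate antibiotics. Harvest them at the same growth phase.
6. Measure them with identical cytometer settings, and divide each geometric mean by that of the control.

Expect brightness in the neighborhood of the original. A different antibiotic can affect growth and fluorescence somewhat, but you have a comfortable margin over your requirement of 15. Once a sequence-verified clone clears it, freeze a stock and proceed with the experiments as scheduled.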